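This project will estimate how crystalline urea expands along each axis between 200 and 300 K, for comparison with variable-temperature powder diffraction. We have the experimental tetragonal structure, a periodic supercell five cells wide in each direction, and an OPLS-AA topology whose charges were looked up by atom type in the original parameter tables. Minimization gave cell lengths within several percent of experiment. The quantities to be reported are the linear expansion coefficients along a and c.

**Model.** An expansion coefficient is meaningful only if the simulated solid remains the intended crystal. That would be doubtful with a LigParGen topology, which carries the OPLS-AA name but has charges calculated for the individual molecule. For urea these are much stronger and appear to produce a dense amorphous solid at room temperature, even when the minimized cell looks right. Our charges are the tabulated ones, which preserve the experimental packing at 300 K. We will therefore use the topology unchanged and follow the ordinary protocol, without a comparison of force fields.

**Simulation and analysis.**

1. We will simulate at 200, 225, 250, 275 and 300 K and 1 bar, holding the cell angles at 90° and letting each length scale independently. Cutoffs and electrostatics settings will be identical throughout.
2. Each run will have 2 ns of equilibration and 10 ns of production. Equilibration will be extended if the energy or volume still drifts, and final frames will receive routine inspection.
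3. We will divide the mean box lengths by five to obtain the lattice parameters. Because a and b are equivalent by symmetry, fluctuations around a shared mean are expected, and we will average the two.
4. We will estimate uncertainties by dividing each production run into five blocks.
5. For each axis, we will fit length L against temperature and calculate α = (1/L)(dL/dT), taking L at 250 K. Residuals will show whether a straight line is adequate.
6. We will fit the diffraction values over the same interval and report both sets of coefficients.

**Interpretation.** A somewhat high crystal density is normal for fixed-charge urea and will be reported without prompting a change of model. Retained packing does not guarantee accurate expansion, and classical dynamics omits quantum vibrational effects, so the diffraction comparison will determine how far the coefficients can be trusted.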